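In the Arabidopsis inflorescence meristem, a reporter that makes yellow and blue fluorescent proteins from one transcript shows a lower yellow/blue ratio at the center even when it carries no degron. Elsewhere in the meristem its ratio is nearly even. This matters for degradation sensors, in which a hormone triggers destruction of the yellow protein while the blue one, separated by a 2A peptide, serves as a stable reference. Reading every low ratio as high signaling may overestimate signaling at the center.

The cause of the dip is unknown, and it isn't established that a sensor shares it, since the control's yellow protein differs from the sensor's fusion. A low central ratio alone therefore proves neither signaling nor artifact.

Before comparing center with periphery, map the baseline in your own material.

1. Build a degron-free control with the sensor's promoter, fluorophores and linker, giving both proteins a nuclear localization signal. A control with a hormone-insensitive degron is a closer match, but don't depend on it alone: silencing in the meristem has been reported for one such construct. Check expression in the generation you will image.

2. Image and process sensor and control alike. Calculate the ratio for each nucleus in one cell layer, and align meristems on their centers, for example with a CLV3 marker.

3. Divide each image's ratios by their mean, and compare the maps side by side. This matches their scales but does not remove the dip. Dividing the sensor map by the control map is an unvalidated correction that assumes both lines have the same bias.

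4. Confirm that hormone treatment lowers the sensor's ratio and leaves the control's unchanged.

5. Seek an independent readout. A FRET sensor reports hormone concentration, but degradation also depends on receptors, so FRET alone cannot confirm high signaling.

The dip is known from one construct, pRPS5a-driven VENUS-2A-TagBFP, in one tissue. Whether it occurs with other promoters or fluorophore pairs, or in vegetative and root meristems, is open, so those need their own baselines too.

Where your control is flat, interpret the sensor directly: the high gibberellin signaling between primordia, for example, needs no correction. A center that reads lower in signaling than those regions, as it does for gibberellin, also stands, because this bias could only narrow the gap. Otherwise, where the control dips or you have no control, treat apparent signaling as possibly inflated, and seek independent support before calling it high.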